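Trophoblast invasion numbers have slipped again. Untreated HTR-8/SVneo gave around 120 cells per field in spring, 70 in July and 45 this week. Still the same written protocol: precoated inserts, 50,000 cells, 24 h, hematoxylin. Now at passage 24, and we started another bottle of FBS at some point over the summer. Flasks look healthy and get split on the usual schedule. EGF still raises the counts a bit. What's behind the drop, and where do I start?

My best bet is passage-related drift, with the new FBS a close second. A continuing slide fits changing cells better than a single serum switch, which should give one step down, though you could have both. The EGF response suggests the assay still works, but doesn't separate the two.

These are the causes I'd consider, in order:

1. The cells have drifted. HTR-8/SVneo contains epithelial and mesenchymal-like populations whose balance can shift while flasks look healthy. Thaw an early vial and keep experiments within about ten passages of thawing.

2. The serum is a weaker attractant. Check whether the lot changed along with the bottle. If so, test two or three lots and reserve the best.

3. The inserts have changed or aged. Compare lot numbers, expiry dates and storage with spring, and rehydrate for the full recommended time, usually 2 h at 37°C.

4. The culture has mycoplasma, which is easily missed by eye. Test this week and discard the culture if positive.

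Start by thawing that vial and giving it two or three passages to recover. Then compare early and current cells, each with old and current FBS below, in triplicate from one insert lot. If the old serum is gone, borrow a lot that works for someone else. Add uncoated inserts for both cultures, harvest at 70 to 80% confluence, and have one person count blind.

If early cells return to around 120 in both sera, replace your culture. If counts follow the serum, change lots. If both cultures cross uncoated membranes well but invade poorly in either serum, try a new insert lot. Should nothing restore the counts, get fresh authenticated cells.

Recount a spring membrane too, if you kept one, since a different objective or counter can mimic a decline. For existing data, express treatments relative to each run's own control rather than pooling raw counts.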